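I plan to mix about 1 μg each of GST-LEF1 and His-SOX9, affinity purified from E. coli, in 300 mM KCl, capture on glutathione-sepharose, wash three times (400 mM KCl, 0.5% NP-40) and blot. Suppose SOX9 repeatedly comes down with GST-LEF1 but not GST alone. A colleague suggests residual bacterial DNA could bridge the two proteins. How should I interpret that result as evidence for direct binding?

The blot reports SOX9 that stays on the beads through washing, whatever holds it there. The GST control excludes sticking to the tag or resin, but it does not address DNA, because GST does not bind DNA. LEF1 and SOX9 both have HMG domains, and either could carry bacterial DNA through affinity purification, so the suggestion is reasonable.

The question is whether such a bridge would survive these conditions. Both proteins would have to remain on the same fragment through binding at 300 mM KCl and three washes at 400 mM. Binding to bulk bacterial DNA is mostly nonspecific and largely electrostatic, and it weakens steeply at these salt concentrations. Chance matches to the recognition motifs would hold better, but they are a small fraction of the DNA. As a rough estimate, 1 μg of SOX9 is 15 to 20 pmol, so retaining a few percent requires about 0.5 pmol of sites. At one good site per kilobase, that means roughly 300 ng of DNA, all tethered through LEF1. This would be heavy contamination, evident in the A260/A280 ratio. Trace DNA could perhaps explain a barely detectable band, but is unlikely to explain a clear one.

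Without a protein contact, the expected outcome after these washes is therefore little or no SOX9 above the GST lane. Expression in E. coli also removes plausible eukaryotic intermediaries such as β-catenin.

A reproducible band that is clear relative to input should be read as good evidence that LEF1 and SOX9 bind directly in vitro, with DNA bridging an unlikely explanation. Repeating the pull-down with ethidium bromide, or after Benzonase treatment at low salt with magnesium, is an inexpensive way to answer the colleague, and the band should persist. The result does not by itself establish affinity or interaction in cells.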